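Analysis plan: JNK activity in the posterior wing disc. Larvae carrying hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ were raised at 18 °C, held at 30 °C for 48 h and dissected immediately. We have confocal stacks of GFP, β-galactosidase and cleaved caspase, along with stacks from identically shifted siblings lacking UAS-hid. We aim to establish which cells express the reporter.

We will score the existing stacks as they are.

The induction schedule can distort such a map when cells complete apoptosis. The reporter appears hours after caspase activation and is depleted late in death, so a long hid pulse can leave only survivors labeled. That situation calls for about 6 h of induction and 6 h of recovery. Our hid-expressing cells also express p35, however, which blocks their death, and such undead cells retain the reporter. Induction for 48 h also leaves ample time for it to accumulate.

1. We will outline the driver domain using GFP.
2. We will measure nuclear β-galactosidase inside and outside that outline, using the same settings throughout.
3. We will compare each region with its counterpart in siblings lacking hid, treating each larva as a replicate.
4. We will record cleaved caspase separately, since undead cells can stain for it without dying.

Cells with signal above the control range will be reported as having activated the JNK reporter. No additional temperature schedule is needed.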